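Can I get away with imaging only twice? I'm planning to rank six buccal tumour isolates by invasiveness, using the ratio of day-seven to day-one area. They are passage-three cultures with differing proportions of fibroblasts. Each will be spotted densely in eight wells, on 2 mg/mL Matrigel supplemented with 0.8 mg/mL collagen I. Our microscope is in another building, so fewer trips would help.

Best answer. Two snapshots give you only a net change, and your wells contain both cells that spread outward and cells that can draw the substrate inward. When those movements oppose each other, a small final size cannot tell you whether there was little spreading or a lot of pulling.

The inward force here comes from fibroblasts stimulated by collagen, and is probably transmitted by integrins. It will push your ratios down, quite possibly by different amounts in different isolates. Your most invasive culture could finish last.

Extra trips would only document the trouble, because collagen in these dense spots can contract and destroy the gel after five days or so. Drop it, and raise the Matrigel to 4 mg/mL. Get your invasion by feeding equal parts complete Endothelial Cell Growth Medium 2 and fibroblast-conditioned medium, with the same pooled batch for all six isolates. On the first run, check untreated wells of each on your culture-room microscope, especially from day five. If the gels stay in place through day seven, two imaging sessions are reasonable for your ratio.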